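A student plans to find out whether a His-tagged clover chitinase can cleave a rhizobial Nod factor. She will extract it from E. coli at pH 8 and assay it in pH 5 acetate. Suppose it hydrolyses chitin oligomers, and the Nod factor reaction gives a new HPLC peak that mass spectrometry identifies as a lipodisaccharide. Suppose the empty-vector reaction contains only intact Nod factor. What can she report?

Question 1: When can these conditions mislead?

They can mislead when no Nod factor products appear. A capable enzyme can look inactive despite digesting chitin oligomers, so a negative calls for comparison with another preparation and a pH 7 assay.

Question 2: Does that concern apply here?

No. She has an identified cleavage product that is absent from the empty-vector control, so the activity has not been missed.

Question 3: What should she do next?

She should report that the chitinase cleaves this Nod factor and continue with her existing purification and assay.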